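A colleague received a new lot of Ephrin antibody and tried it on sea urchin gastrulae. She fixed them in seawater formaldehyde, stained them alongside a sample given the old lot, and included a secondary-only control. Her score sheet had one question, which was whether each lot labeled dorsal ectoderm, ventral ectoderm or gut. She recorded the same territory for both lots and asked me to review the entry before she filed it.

Seawater formaldehyde deserves a second look whenever Ephrin staining is used to say where the ligand sits on a cell or how far it extends. That fixative loses cytonemes, the fine basal projections that carry most of the signal, while leaving the expressing tissue stained. For those questions, I would ask for 20 minutes in formaldehyde made up in PEM, a PIPES, EGTA and magnesium buffer that preserves the projections.

Her score sheet, however, asks only which tissue is labeled. Cell bodies supply that answer, and they remain in place and stain after routine fixation. Nothing she scored depends on a projection surviving, so her preparation suits the job.

I therefore reviewed it as I would any comparison of antibody lots. The samples should have been fixed identically and imaged with matching settings, the embryos should have been oriented by their anatomy, and the secondary-only control should lack the pattern. With those points confirmed, she can file the entry as showing that both lots label the same tissue. There is no reason to fix more embryos.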